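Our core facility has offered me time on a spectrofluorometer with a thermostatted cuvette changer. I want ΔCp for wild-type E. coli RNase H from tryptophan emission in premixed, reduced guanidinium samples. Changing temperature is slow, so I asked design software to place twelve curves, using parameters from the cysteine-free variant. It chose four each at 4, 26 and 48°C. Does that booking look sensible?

Book duplicates at 15, 22, 29, 36, 42 and 48°C instead, assuming the warm samples remain soluble and have folded baselines.

The software trusts the two-state model everywhere. For your construct, however, apparent ΔG stays roughly level below 15°C, even when reduced and fully incubated overnight. A single cysteine is required, so the variant's parameters give no hint of it. Your 4°C value could lie around 1 kcal/mol above the proper curve, costing something like a quarter of ΔCp, yet three temperatures would still fit perfectly.

Preincubate the cool series overnight, then fit ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)] with absolute temperatures. Here Ts locates the stability maximum and ΔHs is the corresponding enthalpy. Repeat the fit without 15°C, and keep that pair if it agrees with the prediction within their combined uncertainties. Quote both estimates.

Why the flattening happens remains unknown. To see it by fluorescence, add a 4°C series purely for comparison with the extrapolated curve.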